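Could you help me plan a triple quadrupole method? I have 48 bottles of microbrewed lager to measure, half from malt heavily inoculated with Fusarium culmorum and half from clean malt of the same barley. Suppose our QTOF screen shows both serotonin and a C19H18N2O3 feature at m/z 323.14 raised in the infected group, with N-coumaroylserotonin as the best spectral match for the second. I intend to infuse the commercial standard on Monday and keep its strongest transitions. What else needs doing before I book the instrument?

Use Monday for two QTOF injections. In lager like yours, the elevated 323.14 feature shares N-coumaroylserotonin's formula and has a similar spectrum, yet it is another compound. A method tuned by infusion to 323.1 → 147.04 could look excellent while overlooking the peak you care about.

Divide an infected-malt extract in two, add the standard to one half, and acquire MS/MS of 323.14 from both. Check whether the native and added compounds elute together, then read the acyl ion under each peak. Expect separate peaks, with 147.04 from the standard and 131.05 from the beer. That rules out the library name, however well the rise in serotonin seems to support it.

With that outcome, list the peak as a putative oxygenated cinnamoyl-serotonin derivative. The first transition to try is 323.1 → 131.05. Whether it is sensitive and selective enough on your triple quadrupole needs checking, so run it on a few bottles from each group. Book the full 48 once those runs show that it follows the native peak.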